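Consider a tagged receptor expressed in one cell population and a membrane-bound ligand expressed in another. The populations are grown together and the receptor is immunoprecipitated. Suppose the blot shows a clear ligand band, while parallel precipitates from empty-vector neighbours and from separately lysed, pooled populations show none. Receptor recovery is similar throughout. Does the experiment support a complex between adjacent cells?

Positive and negative mixing experiments call for different reasoning. A negative can tempt the investigator to conclude that two proteins associate only within one cell. That inference is unsafe, because overexpressed β8 integrin in HEK-293T cells detectably brings down a neighbour's neuropilin 1 only when the integrin cells express neuropilin as well. The example amounts to unquantified blots of a single pair, but it justifies following a blank with a mix in which the receptor cells also carry the partner.

In the present case there is no blank to explain. Cells given only the receptor already recover the ligand. The clean empty-vector lane ties the band to the neighbours' transfected protein, and the clean pooled-lysate lane argues against association after the cells were broken open. Similar receptor recovery means that failed precipitation does not account for either clean control.

The conventional design is therefore sufficient, and the receptor cells need no added ligand. Normalize the ligand signal to recovered receptor and report evidence for a complex between neighbouring cells.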